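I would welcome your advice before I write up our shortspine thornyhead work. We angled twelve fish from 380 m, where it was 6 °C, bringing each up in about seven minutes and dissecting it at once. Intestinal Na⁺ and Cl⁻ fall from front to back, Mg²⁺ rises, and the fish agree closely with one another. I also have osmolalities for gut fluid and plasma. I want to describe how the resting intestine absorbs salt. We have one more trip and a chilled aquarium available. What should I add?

Add a recovered group before claiming absorption. Even in fish lacking a swim bladder, reeling probably pushes seawater into the anterior intestine, which would produce your profile. Close agreement proves little, as all twelve were caught the same way.

First, subtract each fish's plasma osmolality from its anterior value. Expect nearly zero at rest, whereas something near 100 mOsm/kg points to seawater entry.

On the next trip, sample a few fish aboard and place the rest immediately in aerated 6 °C seawater. Keep them undisturbed, and sample on several dates between ten days and six weeks to confirm stable values, since the time needed is uncertain. Withhold food and handling for at least the last four days. Bleed, euthanise, record gut contents, and collect and clear each segment's fluid identically in both groups.

Model group, segment and their interaction, with fish as a random effect. Report the recovered profile as your resting estimate, noting that pressure also changed. If you cannot recover any fish, publish your twelve as post-capture values without inferring resting absorption.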